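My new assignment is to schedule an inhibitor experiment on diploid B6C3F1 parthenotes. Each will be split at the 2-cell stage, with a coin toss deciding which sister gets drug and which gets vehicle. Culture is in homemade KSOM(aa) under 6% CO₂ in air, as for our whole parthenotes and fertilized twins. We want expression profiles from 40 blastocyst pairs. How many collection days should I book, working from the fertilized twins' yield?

The obvious objection is that sisters differ from the outset, but the coin toss keeps that from systematically favouring either treatment.

What does trouble me is that the calendar rests on embryos that share only part of my embryos' history. Passing two separate tests doesn't show that a culture system will cope with both challenges at once, since the effect of one can depend on the other.

Our fertilized twins vouch for KSOM(aa) after splitting, and our whole parthenotes vouch for it after activation. Nothing vouches for it after both. I would probably book far too few days, and I might blame the lost pairs on the solvent or the inhibitor.

In fact, separated blastomeres of mouse parthenotes can largely fail in this medium while both those groups develop. That is known from just one laboratory, without an explanation, but its conditions match ours. I'll book a drug-free pilot first, putting about 25 split parthenotes into SAGE 1-Step and 25 into another commercial single-step human IVF medium, drawn from the same activations. I'll split within five hours of cleavage and give each cell 75 µL for 72 hours. The oocytes needed will be 40 divided by the product of four fractions: diploid 2-cell formation, pair survival, two-blastocyst yield at its lower confidence bound, and recovery. I'll add a margin for drug losses and convert that total into collection days.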